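Glance at a faint band on a fat-cell western blot, and you might call the protein scarce. But albumin from the isolation buffers survives washing and gets counted as sample protein. You have loaded less cellular material than you thought, so expression reads low.

Or take a transgene meant to be active in just one cell type of the mouse thymus. In one line, ordinary qPCR finds it in several, possibly because RNA from the noncoding strand gives the same product. Each assay can count more than the thing we name it after.

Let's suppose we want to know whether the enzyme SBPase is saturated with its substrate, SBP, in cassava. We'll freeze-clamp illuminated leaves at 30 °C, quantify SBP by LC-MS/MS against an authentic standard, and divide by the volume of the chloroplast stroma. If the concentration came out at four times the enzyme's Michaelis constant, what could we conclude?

Simple kinetics tempts you to say eighty percent saturated. But our peak is like that protein total, and only the SBP reaching the enzyme is our true sample. In cassava, roughly half stays unlabelled in ¹³CO₂. Discount that, and saturation would be nearer two-thirds, so we'd have underestimated the enzyme's room to respond.

The remainder might be SBP held apart, or another molecule giving an identical readout, as the wrong RNA strand does. A standard reveals neither, and unlike albumin, it can't be left out of a buffer. So before claiming anything about saturation, feed your own leaves ¹³CO₂ under growth conditions, sampling out to sixty minutes. Confirm that the product, S7P, labels well. Then subtract the share of SBP still wholly unlabelled at the plateau, and estimate the concentration from what's left.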